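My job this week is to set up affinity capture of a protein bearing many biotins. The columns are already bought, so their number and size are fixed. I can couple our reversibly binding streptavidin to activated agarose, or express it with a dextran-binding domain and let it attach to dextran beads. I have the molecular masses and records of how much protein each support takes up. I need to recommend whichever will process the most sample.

My instinct is to use the fusion, because amine chemistry will spoil some binding sites. But that only tells me how well each molecule works, and I also need to know how many fit in the column. Dextran can be completely full while carrying rather little fusion.

I will turn the uptake records into nmol of tetramer per ml of settled resin, counting the anchor and linker in the fusion's mass. Then I will multiply by targets per tetramer, provisionally 1.0 for coupled ligand and 1.5 for oriented ligand. So the fusion needs two thirds of the agarose's density just to draw level. If it has a third, the agarose binds twice as much, and I will recommend that. One-step preparation from crude extract would matter more if time were my constraint.

Multiplying the winning product by target kDa ÷ 1,000, bed volume and 0.8 gives my load in milligrams.

The per-tetramer values are not well established, so I will overload one column for 30 minutes, subtract flow-through and washes from input, and see how much I recover on elution.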